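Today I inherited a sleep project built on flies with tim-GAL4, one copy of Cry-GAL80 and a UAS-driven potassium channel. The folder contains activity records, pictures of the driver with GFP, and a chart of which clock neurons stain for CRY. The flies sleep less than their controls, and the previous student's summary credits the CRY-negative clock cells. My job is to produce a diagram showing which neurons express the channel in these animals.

The usual way would be to take the tim pattern and erase everything CRY-positive, but that can erase too much. GAL80 represses by binding GAL4, so a cell with abundant GAL4 may stay active. The CRY chart says nothing direct about GAL80 levels. A cry-GAL4 picture would not rescue the argument either, because amplification can make a weak promoter look effective.

I know that one Cry-GAL80 copy leaves DvPdf-GAL4 active in the PDF-positive small ventrolateral neurons, despite their CRY, while shutting it off in the fifth small ventrolateral neuron and the CRY-positive dorsolateral cell. That evidence is qualitative and concerns another driver, so I cannot borrow its cell list. Here is what I will do.

1. I will tabulate driver brightness and CRY staining for each clock group.
2. I will pencil in loss for CRY-positive groups with moderate drive, and retention for CRY-negative groups. The brightest CRY-positive groups get a question mark.
3. I will add a membrane GFP to the behavioural genotype, keeping the same insertions and single GAL80 copy, and image it beside siblings without GAL80 at identical settings. This step decides the diagram. Staining for PER and PDF, late in the night when PER is high, will let me find cells that have lost GFP.
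4. I will score fibres along with somata. A count that is short by one could be ordinary variation, whereas a consistently missing projection is much more convincing.
5. If CRY-positive cells stay green and we need them excluded, I will try two Cry-GAL80 copies, or add Pdf-GAL80 if they are PDF cells. Then I will repeat both imaging and behaviour.
6. I will draw only what I observe. Any CRY-positive group that stays labelled remains a candidate for the sleep loss, and the summary will have to say so.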